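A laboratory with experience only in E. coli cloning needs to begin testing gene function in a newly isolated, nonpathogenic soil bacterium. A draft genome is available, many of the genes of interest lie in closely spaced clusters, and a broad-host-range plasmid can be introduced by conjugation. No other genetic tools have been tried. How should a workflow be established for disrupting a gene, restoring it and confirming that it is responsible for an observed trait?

Make unmarked, in-frame deletions by allelic exchange, then restore each gene on your broad-host-range plasmid. In-frame deletions matter in tight clusters because insertions often disrupt downstream expression. Pilot the method on one nonessential gene with an easily scored trait.

1. Test sensitivity to kanamycin, gentamicin and tetracycline, and check that the isolate tolerates 10% sucrose. Establish a quantitative assay for the trait.

2. Clone about 750 to 1,000 bp from each side of the gene into a suicide vector such as pK18mobsacB. Retain the first few and last 10 or so codons, preserving any overlap and the next gene's ribosome binding site. Check that the region is well assembled in the draft genome.

3. Conjugate and select integrants, using your replicating plasmid as a positive control. A diaminopimelate-requiring donor such as WM3064 is easily removed by omitting the supplement.

4. Grow integrants without antibiotic, plate on 5 to 10% sucrose, and screen 20 to 50 antibiotic-sensitive colonies with primers outside both arms. Expect a mixture of wild type and deletions. Sequence the junction and freeze two independent mutants.

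5. Clone the gene with its native promoter, or with a ribosome binding site behind a modest vector promoter if it lies within an operon. Include as little flanking sequence as possible, to limit recombination with the chromosome.

6. Compare wild type with empty vector, mutant with empty vector and complemented mutant, using at least three independent cultures. Loss of the trait in both mutants and its return on complementation establishes the gene's role.

If no integrants appear, lengthen the arms and scale up the mating. If sucrose selection fails, try salt-free medium at a lower temperature, then I-SceI counterselection. Recovering only wild type suggests an essential gene, so retry with a plasmid copy present or use CRISPR interference, remembering that it also silences downstream genes.

When complementation fails, check expression of the gene and its neighbors by RT-qPCR, then restore it at its original locus. If the candidates are numerous, a mariner transposon screen can narrow the list first. Confirm hits within operons by in-frame deletion, since a plasmid may rescue an insertion mutant by recombining into the locus and restoring downstream expression. How often is uncertain, so before relying on such a rescue, check downstream transcripts in the complemented clones and test for repair or integration by PCR.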